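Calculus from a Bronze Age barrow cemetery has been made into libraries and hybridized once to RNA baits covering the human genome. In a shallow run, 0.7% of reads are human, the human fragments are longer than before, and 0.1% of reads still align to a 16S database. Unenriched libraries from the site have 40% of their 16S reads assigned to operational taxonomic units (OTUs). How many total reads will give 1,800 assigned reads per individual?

A read must pass two tests to enter the profile, and the calculation follows them in order.

First, it must align to the 16S database. If D reads are sequenced and a fraction f align, the apparent 16S count is N = D × f.

Second, it must match a reference closely enough to join an OTU, typically at 97% identity. If a fraction p passes in shotgun data, the shotgun yield is N × p.

Because f is unchanged and human reads occupy little of the run, it seems natural to carry p over too. Yet neither observation measures the second test, and capture can roughly halve its pass rate in calculus. Longer human fragments offer no assurance either. The cause of the loss is unknown.

We therefore define r as the captured assignment rate divided by the shotgun rate. The assigned count becomes A = N × p × r, and solving for depth gives D = A / (f × p × r).

Taking r = 0.5 gives D = 1,800 / (0.001 × 0.4 × 0.5) = 9 million reads. Omitting r would suggest 4.5 million, which would deliver only about 900 assigned reads.

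The value of r has narrow support, confined to one single-round protocol. Obtain your own by sequencing several libraries before and after capture, analyzing them identically, and recording f and the assignment rate separately. If assignment falls, examine the rejected reads for host matches, low complexity, and chimeras.

The equation also assumes that more reads bring new molecules. Capture can raise duplication steeply, so measure it before buying the extra depth.

Finally, since only A contributes to the profile, choose the rarefaction depth from A and compare each pair at that depth. A smaller yield need not alter composition, and phylum proportions should remain similar. Finer ranks, diversity, and function each need their own validation.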